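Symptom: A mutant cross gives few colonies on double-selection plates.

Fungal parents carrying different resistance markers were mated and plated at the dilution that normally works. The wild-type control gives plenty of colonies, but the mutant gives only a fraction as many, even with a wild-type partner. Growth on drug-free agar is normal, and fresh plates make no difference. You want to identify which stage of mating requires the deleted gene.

Every colony on these plates records two successes, cell fusion and subsequent growth. Where nuclei normally unite early, a karyogamy defect can spoil the second, even in fungi capable of forming dikaryons. A normal partner may not compensate. Calling the low count a fusion defect is therefore premature.

Main check: Make one parent fluorescent. After 24 hours of mating, inspect about 100 connected pairs per cross and record the proportion with signal in both cells. Mutant divided by wild type gives F. From parallel platings, calculate dilution-corrected double-resistant colonies over total colonies. Mutant divided by wild type gives R. Cover crosses with one and two mutant parents.

Interpretation: Low F shows defective fusion. Normal F with low R suggests that products are lost afterward, with relative outgrowth near R/F if pairing is equally frequent.

Confirmation: This loss is only inferred. Give the parental nuclei different colors, look for an excess of products with separate nuclei, and watch whether those products grow.

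Sparse plates: Add platings with three to four times more cells, then adjust.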